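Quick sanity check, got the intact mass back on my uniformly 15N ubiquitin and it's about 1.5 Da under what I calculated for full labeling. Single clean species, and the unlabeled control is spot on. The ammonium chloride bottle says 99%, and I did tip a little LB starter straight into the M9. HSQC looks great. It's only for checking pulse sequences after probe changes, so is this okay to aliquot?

Yes, go ahead and aliquot it. Ubiquitin has 105 nitrogens, so 99% ammonium chloride alone puts you about 1 Da below the fully labeled mass. The remaining half dalton fits a little LB carryover and may be within your measurement error anyway. That works out to roughly 98.6% incorporation, and the missing signal won't be noticeable in pulse sequence checks.

To make it a dependable standard:

1. Keep the buffer that gave you the good HSQC, with 5 to 10% D2O, 0.02% azide and about 0.1 mM DSS. A protein concentration of 0.5 to 1 mM keeps checks quick.
2. Seal one NMR tube well and store it at 4 °C as your working sample, since using the same tube makes comparisons more reliable. Freeze the rest at −80 °C in tube-sized portions of about 550 µL, in plastic vials.
3. Record a reference 1D and HSQC now at 25 °C, and save the pulse lengths, receiver gain and signal-to-noise for a few isolated peaks. Note the salt concentration too, since it affects pulse length and sensitivity.

If the working tube eventually develops extra peaks or haze, thaw a fresh aliquot before suspecting the probe. This sample covers your proton and nitrogen experiments, but you'll need a 13C/15N one to test triple-resonance sequences.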